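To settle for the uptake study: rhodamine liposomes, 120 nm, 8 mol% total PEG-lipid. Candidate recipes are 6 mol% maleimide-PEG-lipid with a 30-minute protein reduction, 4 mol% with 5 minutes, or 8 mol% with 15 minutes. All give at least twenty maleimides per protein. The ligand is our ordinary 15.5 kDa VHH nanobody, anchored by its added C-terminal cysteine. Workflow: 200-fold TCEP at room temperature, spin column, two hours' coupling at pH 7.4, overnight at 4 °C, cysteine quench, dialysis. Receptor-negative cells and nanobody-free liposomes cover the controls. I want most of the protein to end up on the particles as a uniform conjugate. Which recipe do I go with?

Your nanobody enters the TCEP with two kinds of disulfide. The added cysteine is probably tied up in a dimer or capped by a small thiol, and because it is exposed, a 200-fold excess should free most of it within minutes. The conserved disulfide inside the VHH is buried and reacts much more slowly. Many nanobodies would keep it for half an hour, but once the tail is free, extra time mainly offers chances to open the core and create unwanted attachment sites.

Next the protein passes through the spin column, and a little TCEP travels with it. Even 98% removal would leave four equivalents per protein, and TCEP does react with maleimide. If your twenty maleimides count both leaflets, only about ten face outward, so that carryover could consume a substantial share. Then the protein sits in the collection tube, where any wait lets the freed tails start pairing again.

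On meeting the liposomes, the thiol should react readily at pH 7.4. Hydrolysis competes, but is slow enough that a roughly tenfold accessible excess should capture most of the protein within two hours. Going to 6 or 8 mol% therefore probably buys little yield. Now the nanobody spends the night tethered among unused maleimides, with its lysines at high local concentration. Amine addition is slow, especially at 4 °C, but a denser maleimide surface raises the risk of second attachments and mixed orientations. It also leaves more cysteine adducts after the quench. Your controls can reveal nonspecific uptake from that surface, but would not tell you that some of the nanobody had been damaged or pinned down sideways.

Five minutes might leave some tails unreduced, but that costs a little yield, whereas the harsher recipes risk the uniformity of what ends up on the particles.

Go with 4 mol% and the 5-minute reduction. Pass the protein through a second spin column to cut the TCEP carryover, and add it to the liposomes immediately.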